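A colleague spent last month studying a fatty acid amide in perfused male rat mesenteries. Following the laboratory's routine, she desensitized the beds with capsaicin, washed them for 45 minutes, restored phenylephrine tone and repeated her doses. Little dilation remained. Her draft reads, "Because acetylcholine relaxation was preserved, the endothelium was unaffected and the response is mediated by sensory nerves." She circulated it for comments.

The acetylcholine result cannot support that sentence. Capsaicin discharges calcitonin gene-related peptide (CGRP), which can leave the endothelium making almost no nitric oxide (NO) on stimulation within an hour. Replacement prostanoids and continuing hyperpolarization conceal the loss. A purely NO-dependent dilator could therefore give her traces.

Her priority is a separate NO test in companion beds, before capsaicin and at her dosing time, alongside vehicle controls. After 15 minutes of 10 µM indomethacin, continued throughout, she should contract with 70 mM KCl substituted for sodium and give 100 nM acetylcholine for one minute. A diminished response with intact relaxation to the donor SNAP (300 nM, two minutes) reveals endothelial impairment.

She should then repeat the amide comparison at matched phenylephrine tone under indomethacin plus 100 µM nitro-L-arginine (at least 45 minutes). If vehicle beds still relax more than capsaicin beds, nerves probably contribute. Inhibition by 300 nM CGRP(8–37) in beds never given capsaicin would strengthen that case.

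The NO effect is documented by only one laboratory, but for now her draft should say "capsaicin-sensitive" and offer both explanations.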